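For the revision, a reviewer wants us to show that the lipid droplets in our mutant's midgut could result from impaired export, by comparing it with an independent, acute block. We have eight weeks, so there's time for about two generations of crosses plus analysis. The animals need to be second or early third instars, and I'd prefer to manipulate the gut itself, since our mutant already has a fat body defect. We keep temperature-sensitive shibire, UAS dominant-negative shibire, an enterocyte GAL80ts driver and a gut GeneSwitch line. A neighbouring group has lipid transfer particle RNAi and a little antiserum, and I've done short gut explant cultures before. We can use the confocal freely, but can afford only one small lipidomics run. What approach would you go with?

I'd express dominant-negative shibire with your enterocyte GAL80ts driver. It takes one cross, acts in the gut and should acutely impair lipid loading onto lipophorin.

- In weeks 1 to 3, raise timed egg collections at 18°C and shift second instars to 29°C for 3, 6, 9, 12 or 24 hours. Choose the shortest induction that gives heavy droplet loading, staging by mouth hooks. Expect about 6 hours, since retention is transient and fades by 24, possibly because uptake also fails.
- In weeks 4 and 5, image three independent cohorts, with about ten guts each from the block, your mutant and equally warmed driver-only and UAS-only controls. Fix in formaldehyde, stain with Nile red and compare droplet area in matched posterior midgut regions. Check feeding with blue food.
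- In week 6, submit three or four gut pools each from the block, mutant and their controls, leaving two weeks spare. Stagger shifts to keep induction times equal. Matching rises in triglyceride and medium-chain diacylglycerol would support impaired export. Compare species proportions as well as totals, since the block is brief.

Dynamin affects all sorts of trafficking, so also borrow the lipid transfer particle RNAi now as an imaging reference for sustained retention. It needs a fat body driver, since the protein is made there.

If droplets are sparse, look earlier before inducing for longer. If induction fails, try GeneSwitch with RU486, after checking for leakiness. Explants with lipophorin and antiserum would be more specific, but could exhaust the serum during optimisation. I'd skip temperature-sensitive shibire, because paralysis stops feeding.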